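A control that nudges the outcome the same way as the treatment conceals part of the treatment's effect.

Psychologists face this when they induce feelings of detachment and give the comparison group a calm nature film. Solitary viewing in a dim room is mildly detaching itself, so the groups end up closer than they should. The problem shows when the comparison group's own change is measured, and the same precaution suits any control assumed to be idle.

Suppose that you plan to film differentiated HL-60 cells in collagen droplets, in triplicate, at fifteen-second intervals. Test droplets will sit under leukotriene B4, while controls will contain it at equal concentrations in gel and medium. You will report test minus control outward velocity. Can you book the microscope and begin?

Revise the layout first. The doubly dosed droplet is your nature film, assumed neutral and never checked. Primary neutrophils in equal IL-8 or fMLP can wander outward on average, possibly because collagen adsorbs attractant. Your cells and lipid may behave differently, but any such bias would lower your result and could make a responsive batch seem defective.

1. Add attractant-free droplets and reversed droplets, with attractant in the gel alone.
2. Confirm that attractant-free outward velocity is near zero, and subtract it from the test value.
3. Check that reversed droplets give inward movement.
4. Use doubly dosed droplets for the speed gain over attractant-free cells. Record their drift without treating it as zero chemotaxis.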